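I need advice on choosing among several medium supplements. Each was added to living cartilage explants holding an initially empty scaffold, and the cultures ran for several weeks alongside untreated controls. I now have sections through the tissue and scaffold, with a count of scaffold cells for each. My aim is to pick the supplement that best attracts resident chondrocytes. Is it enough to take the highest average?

That could select the supplement that preserves cartilage worst. As the articular surface erodes in culture, it seems to liberate cells that settle on the scaffold.

In each counted section, blindly grade the surface from 0 (smooth) to 3 (completely lost). Compare counts both overall and at similar grades and culture times. Extra cells with extra erosion suggest release, whereas extra cells without it better support attraction. Without overlapping grades, you cannot separate the two.

Matching is unvalidated and published findings are mixed, so plot counts against erosion in your own explants from several animals.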